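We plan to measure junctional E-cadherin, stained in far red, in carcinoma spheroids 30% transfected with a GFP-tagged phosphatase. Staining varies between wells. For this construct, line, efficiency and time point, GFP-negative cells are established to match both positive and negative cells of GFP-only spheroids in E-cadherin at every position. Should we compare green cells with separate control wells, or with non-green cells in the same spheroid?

Many people would worry about GFP bleeding into the E-cadherin channel, but your far-red stain is spectrally well clear of it.

A subtler issue is that one candidate baseline lives alongside the treated cells. A reference with a response of its own can conceal or invert an effect. In splicing reporters, for instance, a supposedly neutral insert that suppresses a splice site makes real suppressors look inactive. In spheroids partly transfected with GFP-FAK, negative cells can lose more E-cadherin than the expressing cells, making FAK look protective.

That error requires the negative cells to have moved away from control cultures. You already know that yours match them, for this readout and under these conditions, so they are a valid baseline. They also share each green cell's staining conditions, which removes your variation between wells.

Use the non-green cells in the same spheroid. Compare interior with interior and edge with edge, and summarise the result per independent transfection.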